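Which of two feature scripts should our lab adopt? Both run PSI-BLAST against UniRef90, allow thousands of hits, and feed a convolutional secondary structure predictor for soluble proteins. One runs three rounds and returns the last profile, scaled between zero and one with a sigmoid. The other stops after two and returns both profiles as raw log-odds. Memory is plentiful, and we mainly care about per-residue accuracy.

The important difference is whether the evidence from close neighbours survives separately or is merged into a wider pool. Casting a wide net helps when the aim is to find things. When the aim is to characterise one thing, the additional catch can be less representative of it.

Your first script gives the network a single blend of near and distant homologs. Since the distant ones can differ in local structure, the blend is probably a weaker guide to your protein's residues. Its sigmoid also pushes strong and very strong scores to almost the same value. You could be paying for an additional round and getting more residues wrong.

I'd start with the second script. A stack of rounds 1 and 2 can beat round 3 alone by roughly one and a half to two points in eight-state accuracy, with later rounds worse again. The benefit of raw scores is smaller and less certain. Make sure that the script uses `-save_each_pssm -save_pssm_after_last_round`, and that all 40 log-odds columns reach the network with the one-hot sequence.

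Labs don't all agree on this, so try both scripts before standardising. Change the rounds and the scaling separately, train several seeds for each, and bootstrap the differences over validation chains. Adopt the early stack if it matches or beats the alternative, and only then score your test set.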